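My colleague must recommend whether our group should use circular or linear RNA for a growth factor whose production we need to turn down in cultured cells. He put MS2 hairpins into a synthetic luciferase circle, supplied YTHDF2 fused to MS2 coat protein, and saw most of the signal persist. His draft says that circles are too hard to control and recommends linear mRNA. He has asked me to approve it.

The recommendation is premature, because it rests on one modest repressor. YTHDF2 looks apt for circles, but biological role predicts tethered strength poorly. CNOT7 and DCP1A can each suppress around ninety percent of a circle's output, even though it offers them no tail or cap. He should deliver both as coat protein fusions from mRNA, normalize to a hairpin-free reference circle, and divide by the value for Flag-MCP. Evidence beyond luciferase is lacking, so he should then repeat this with the growth factor circle before choosing a platform.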